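A materials chemist would naturally assume that, if bare nanotubes survive a certain temperature, whatever burns off coated tubes below it must be coating. With polyamine coatings, though, the tubes probably burn too, and their carbon is booked as polymer. A balance cannot say whose mass it records, so giving it all to one substance makes that substance seem too plentiful.

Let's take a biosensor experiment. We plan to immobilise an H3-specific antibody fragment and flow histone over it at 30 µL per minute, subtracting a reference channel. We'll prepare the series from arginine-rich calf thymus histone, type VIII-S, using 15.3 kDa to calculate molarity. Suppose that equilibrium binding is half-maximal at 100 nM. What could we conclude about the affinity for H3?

Notice that our concentration axis also comes from a balance. H3 is our polymer, and any other histones are the nanotube carbon. The antibody meets less H3 than we think, so it looks weaker than it is. If H3 were a tenth of the powder, that 100 nM would really be 10 nM, and we might discard a good antibody.

And H3 is indeed a minority here. On the available LC-MS/MS evidence, which doesn't cover variation among lots, most of VIII-S is H4 and H2 variants. So we can't yet state an affinity. Plot the axis as mg/L of mixed core histones, and give no H3 molarity until LC-MS/MS and quantitative immunoblotting establish your lot's mass fraction. For the binding constant itself, inject recombinant or individually purified H3.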